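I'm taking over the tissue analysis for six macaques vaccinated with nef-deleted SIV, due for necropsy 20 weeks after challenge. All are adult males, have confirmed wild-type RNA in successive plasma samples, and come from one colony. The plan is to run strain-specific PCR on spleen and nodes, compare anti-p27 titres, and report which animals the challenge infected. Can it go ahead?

A necropsy months after exposure makes me pause, because anything that flares and subsides can be gone before I look. In vaccinees, a suppressed infection can leave PCR negative and pass for sterilising protection. That is the reason for seeking Nef-specific T cells and wild-type Nef staining, and for listing animals with only those traces separately.

But that error needs an animal whose infection has escaped detection, and I have none. Confirmed challenge-virus viraemia already establishes infection in all six. Even a negative spleen couldn't undo it, and no Nef result could move an animal to another category.

I'll run the plan as written, with the usual PCR controls. All six will be reported as overtly superinfected, with tissue virus and any antibody boost as corroboration.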